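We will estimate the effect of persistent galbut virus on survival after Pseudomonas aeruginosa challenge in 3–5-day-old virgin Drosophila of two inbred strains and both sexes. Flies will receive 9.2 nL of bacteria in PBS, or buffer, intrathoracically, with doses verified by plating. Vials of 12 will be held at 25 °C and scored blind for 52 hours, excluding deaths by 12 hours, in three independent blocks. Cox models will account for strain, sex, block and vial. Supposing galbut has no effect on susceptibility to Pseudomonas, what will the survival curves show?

Let's first ask what will kill these flies. Pseudomonas aeruginosa injected into the thorax multiplies quickly, and at 25 °C deaths typically come within roughly one to two days, depending on dose. Our 52-hour window should capture them.

Could the wound and fluid cause deaths that we mistake for infection, perhaps more in galbut carriers? To separate the curves, injury would have to kill an appreciable share of flies after 12 hours, and do so unequally. But 9.2 nL is a small injection that young adults tolerate well, and most injury deaths come early, within the period we exclude. Our buffer-injected flies would also expose any delayed loss. We can expect that background to be roughly a few percent, far below the bacterial mortality.

So we should see buffer curves staying near full survival, while challenged curves hold initially and then fall steeply, probably with most flies dead by 52 hours. Within each strain and sex, galbut-positive and galbut-free curves will overlap apart from sampling noise. Strains, sexes and blocks may differ, but our adjusted galbut hazard ratio should be near 1, with a confidence interval that will usually include it.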